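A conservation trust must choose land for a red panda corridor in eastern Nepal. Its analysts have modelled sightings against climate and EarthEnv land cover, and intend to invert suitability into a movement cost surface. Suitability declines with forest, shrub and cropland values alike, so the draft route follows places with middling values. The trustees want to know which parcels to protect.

Imagine averaging four equally weighted maps. If all call a pixel forest, forest scores 100. If each assigns a different class, four classes score 25, just as a true mixture might. Disagreement therefore lowers the maximum, and a model penalising high scores in every class rewards disputed pixels. The cheapest corridor may simply follow mapping errors.

Hence compute C = max(p1, ..., pK) over all land class scores, omitting open water. Map it against suitability and compare sightings with background. If favoured parcels have low C, verify their vegetation independently before selecting them.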